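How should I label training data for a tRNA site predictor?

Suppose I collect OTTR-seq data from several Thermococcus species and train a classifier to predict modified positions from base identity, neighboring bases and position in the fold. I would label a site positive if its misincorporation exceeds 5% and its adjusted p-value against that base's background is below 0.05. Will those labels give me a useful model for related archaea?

In such data, G and C positions without known modifications often satisfy both conditions. If that excess is ordinary background error, your model will learn to mistake being G or C for being modified.

Before training, compare pass rates among the four bases at well-covered, established unmodified positions away from known modifications. A reasonable first labeling keeps your significance test but demands over 10% for G/C and over 5% for A/U. Weaker significant sites include both true and false calls, so tag them as candidates and leave them out of both training classes.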